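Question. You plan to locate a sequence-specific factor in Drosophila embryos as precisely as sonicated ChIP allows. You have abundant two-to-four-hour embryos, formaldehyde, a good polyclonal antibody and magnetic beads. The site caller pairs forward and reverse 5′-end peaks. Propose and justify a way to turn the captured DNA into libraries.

Model answer. The caller finds a point from the boundaries on either side of it. Such methods suffer if preparation creates new boundaries and retains pieces that exclude the point.

Sonication gives ends flanking the crosslink, whereas on-bead Tn5 cuts within those fragments. With yeast factors, it mixes the strands and lengthens inserts, giving poorer resolution than ligation. The mixing probably arises because Tn5 holds its products together. The same should be suspected in flies, where it could cause assignment to the wrong motif.

I would therefore ligate adapters to the sonicated ends. After shearing short and immunoprecipitating, I would elute, reverse crosslinks, purify, end-repair, A-tail, ligate and index by PCR, retaining short inserts. A pilot should show forward ends left of isolated motifs and reverse ends to the right, and a tagmented aliquot would test the suspicion. Each site is then estimated as (forward mode + reverse mode)/2.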